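A reference that does a little of what the treatment does will make the treatment look weaker. Fungal geneticists meet this when they put a gene under a drug-operated off switch. The strain can be partly defective before any drug is added, so switching the gene off reveals only part of its role.

Testers of antiviral coatings meet it too. Bare steel can sharply reduce the recovery of some viruses during long wet contact, so a working coating may score no better than the metal beneath it. Both baselines already contain some of the effect.

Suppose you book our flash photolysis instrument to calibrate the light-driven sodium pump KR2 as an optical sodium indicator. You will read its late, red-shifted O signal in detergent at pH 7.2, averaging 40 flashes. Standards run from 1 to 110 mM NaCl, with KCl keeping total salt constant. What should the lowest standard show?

That standard is your bare steel or undrugged strain, and it holds the most potassium. KR2 can pump potassium weakly, which probably explains a small O signal where 1 mM sodium alone gives almost none. Expect a possibly raised floor, which would understate the sodium response if subtracted.

Laboratories differ on this, so please check your sample. Bring 1 mM sodium made up with the non-transported cation N-methyl-D-glucamine, at matching pH and ionic strength. If it reads below the KCl version, remake your standards that way. Hold pH fixed throughout, since O amplitude can change without transport changing, and don't report a missing signal as proton pumping.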